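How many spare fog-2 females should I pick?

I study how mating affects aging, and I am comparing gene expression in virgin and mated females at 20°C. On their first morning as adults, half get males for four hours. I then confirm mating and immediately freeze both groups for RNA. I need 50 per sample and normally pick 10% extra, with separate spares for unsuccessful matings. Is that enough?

Doubling your numbers because these are fog-2 females would waste worms. That allowance belongs to lifespan assays, where vulval rupture can remove over half the virgins and internal hatching about half the briefly mated females, leaving 40–45% to die of old age. Those losses build up over days of adulthood. You freeze everything on the first day, before they develop, so keep your usual 55 per sample plus mating spares. Labs report mixed loss rates, so count intact animals at your first harvest to check the margin.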